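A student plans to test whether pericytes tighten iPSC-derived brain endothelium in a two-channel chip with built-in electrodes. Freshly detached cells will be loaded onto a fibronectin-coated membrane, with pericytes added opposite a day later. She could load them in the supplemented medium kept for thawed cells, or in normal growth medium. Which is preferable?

Her reference culture will have been stripped from one surface just before being assessed on another. Cells respond to such upheaval, and the response is easily taken for their nature. Tissue dissociated for sequencing, for instance, makes stress transcripts even on ice. Here a stressed monoculture would read low, flattering the pericytes.

She should choose the thawing medium, provided that its supplement is the ROCK inhibitor Y-27632. On ordinary filters, even fresh cells can lose half their resistance without it, and rescue by pericytes then mimics induction. She should use 10 µM for 24 hours and flush both channels before adding pericytes. Since chips may differ, a pilot should cross inhibitor with pericytes. A benefit found only without inhibitor would point to rescue.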